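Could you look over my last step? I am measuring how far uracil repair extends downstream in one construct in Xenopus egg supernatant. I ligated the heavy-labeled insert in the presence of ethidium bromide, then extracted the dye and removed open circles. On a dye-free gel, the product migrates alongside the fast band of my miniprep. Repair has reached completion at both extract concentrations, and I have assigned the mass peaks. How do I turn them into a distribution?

A hasty review would reject these spectra because ligated plasmids are normally relaxed, which conceals long patches in egg extract. Yours were closed with ethidium bound, so removing it left negative supercoils, as your gel confirms. You need no gyrase step and can proceed with the usual calculation. Divide each repair product's peak height by the summed heights of all repair products, separately for each extract concentration. Treat complete label loss as a minimum length. Present the result as downstream replacement on negatively supercoiled DNA of this sequence.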